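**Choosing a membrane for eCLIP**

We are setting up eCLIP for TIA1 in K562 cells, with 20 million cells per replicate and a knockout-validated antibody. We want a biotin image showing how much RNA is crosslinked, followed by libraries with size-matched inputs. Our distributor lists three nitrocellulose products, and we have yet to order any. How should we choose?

**Best answer**

Antibody specificity is the usual concern, but your knockout validation addresses it. I'd look at the step where sticking to a solid is taken to certify a molecule's identity. Solids have plenty of weak binding sites besides the interaction you want. For example, beads carrying lead-recognising DNA catch lead in dilute buffer even with the wrong sequence attached, so recovery exaggerates recognition.

Your membrane is meant to keep RNA only through its link to TIA1. Anything else it keeps will make crosslinking look more productive than it is.

Nitrocellulose can indeed retain non-crosslinked RNA, although the mechanism isn't known. Expect something like 8% of the signal, occasionally 20% or more, depending on the product. One with little contaminating RNA of its own may retain more of yours, so test both properties.

Split biotin-labelled pulldowns from equal amounts of crosslinked and non-crosslinked cells across the candidates. Measure the region you would cut, unsaturated and with local background subtracted, taking a fivefold difference as a rough minimum. Then check input libraries for foreign sequences. Background generally does little to input-normalised profiles, so before ruling a product out, see whether peak enrichments agree between membranes about as well as between replicates.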